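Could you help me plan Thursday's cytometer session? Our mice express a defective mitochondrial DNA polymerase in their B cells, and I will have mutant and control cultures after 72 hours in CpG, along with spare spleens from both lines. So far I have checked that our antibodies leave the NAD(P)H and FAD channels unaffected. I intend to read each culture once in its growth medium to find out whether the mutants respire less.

Above all, measure NAD(P)H before and after oligomycin, titrating around 10 µM and waiting for a plateau. Respiring cells brighten, while deficient cells barely change. A single reading could mislead you because activated mutants may keep near-resting NAD(P)H, pushing FAD/(NAD(P)H+FAD) above controls, whereas acute inhibition pushes it down.

Use those spare spleens for resting controls, and equilibrate every group for 45–60 minutes in media with and without glucose beforehand. A high ratio plus a flat response suggests impairment. Labs disagree about this pattern, so verify yours against oxygen consumption.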